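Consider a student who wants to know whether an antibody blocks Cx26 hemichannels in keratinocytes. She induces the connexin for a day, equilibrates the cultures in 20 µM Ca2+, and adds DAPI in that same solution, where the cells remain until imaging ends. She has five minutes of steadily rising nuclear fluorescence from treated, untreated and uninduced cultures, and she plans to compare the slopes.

Her plan is sound. Starting this low is a concern when you restore Ca2+ and integrate the cytosolic Ca2+ signal. In keratinocytes, most of that area comes from a delayed wave, which excessive deprivation can abolish. But look at what she measures. Dye passes through open channels and binds DNA, and Ca2+ is never restored, so her signal does not rely on that wave. She should keep her buffer, fit each slope, and subtract the uninduced slope from the other two. Fractional inhibition is one minus the ratio of the corrected treated slope to the corrected untreated slope.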